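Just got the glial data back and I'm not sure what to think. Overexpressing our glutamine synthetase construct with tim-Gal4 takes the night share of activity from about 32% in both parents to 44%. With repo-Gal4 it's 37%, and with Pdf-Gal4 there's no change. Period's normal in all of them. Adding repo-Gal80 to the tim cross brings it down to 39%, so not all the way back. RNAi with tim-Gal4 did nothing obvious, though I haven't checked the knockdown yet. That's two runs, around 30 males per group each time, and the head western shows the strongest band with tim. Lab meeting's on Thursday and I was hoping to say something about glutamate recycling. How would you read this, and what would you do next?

The shift looks real, but you can't yet attribute it to glutamine synthetase. Even an unrelated protein driven by tim-Gal4 can change the day/night split with a normal period, and parental controls can't reveal that. Your largest effect coming with the strongest band fits either explanation.

Glia may well contribute, alongside clock neurons other than the PDF cells. tim-Gal4 expresses in both neurons and glia, and your two glial tests agree nicely: repo-Gal4 adds about five points, and repo-Gal80 removes about five of the twelve. That helps locate the effect without showing that it's specific.

Dose also matters. repo may simply express less in the relevant glia, while incomplete Gal80 suppression could explain the remainder. Head westerns can't settle that, especially as tim-Gal4 also expresses in the eye.

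I'd proceed in this order:

1. Before Thursday, plot each run separately with confidence intervals, and compare raw day and night counts. Five points is modest, and a higher night share could just mean less daytime activity.
2. Record your cross beside tim-Gal4 driving UAS-lacZ and UAS-luciferase, with all parental controls, matching background and ideally insertion site. Do the same with repo-Gal4, where it's unclear whether the problem arises. If these reproduce the shift, you have no evidence of a specific effect. Continue if yours differs from both.
3. Cross tim-Gal4 with repo-Gal80 to a nuclear reporter and stain for Repo to check that glial expression is really gone.
4. Test tim-Gal4 with elav-Gal80 or nSyb-Gal80, and Clk856-Gal4 for clock neurons, each with matched controls. Partial effects in both would support two contributions. A full effect with neurons blocked would favour glia alone.
5. Measure knockdown before interpreting the RNAi, ideally using repo-Gal4, since untargeted cells can hide it in whole heads. Gs2 is the glial enzyme to target, and a second hairpin would help.
6. Test the mechanism with a catalytically dead construct at the same insertion site and comparable protein levels, then ask whether altering the glial glutamate transporter Eaat1 modifies the phenotype. Alrm-Gal4 would show whether astrocytes are enough.

Glutamate recycling is a reasonable hypothesis, but nothing here measures it yet, and the enzyme also affects ammonia handling and general metabolism. On Thursday I'd say, "Overexpression shifts activity towards the night without changing period, and part of the effect appears to come from glia. We're testing whether it's specific to glutamine synthetase before pursuing glutamate recycling."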